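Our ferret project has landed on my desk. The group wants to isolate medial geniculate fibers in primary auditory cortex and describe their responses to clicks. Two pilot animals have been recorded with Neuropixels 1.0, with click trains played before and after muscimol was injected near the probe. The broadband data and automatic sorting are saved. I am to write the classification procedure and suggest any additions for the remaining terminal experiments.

I should identify fibers by their waveform and by firing that persists in otherwise quiet cortex, then verify them by shutting down the thalamus. Asking for a preserved rate would throw away real fibers, since muscimol in cortex can cost them about 80% of their spikes.

First, I'll redo curation. Axonal signals may be half the size of somatic ones, so smallness, several peaks, wide spread or a multiunit tag will not be grounds for rejection.

Second, I'll average the raw spike band on every channel, taking up to 50,000 spikes per unit and correcting sampling offsets. I'll plot several milliseconds, saturating the scale near 5 µV. I want a short spike followed by another peak lasting beyond 1 ms across more than 10 channels. Narrowness is insufficient, as interneurons can be narrow too.

Third, I'll keep only regions where cortical cells nearly stopped, and remove units with altered waveforms. I'll tabulate the remaining rate and the retained fraction, which is rate after divided by rate before. Something like 0.2 against neighbors at 0.02 is the expected contrast, but individual units scatter and there is no established cutoff.

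Fourth, I'll request tetrodotoxin in the medial geniculate after muscimol. The mouse recipe is 100 nL at 100 µM, and I must verify coverage in a larger nucleus. Fiber activity should essentially disappear.

Fifth, I'll call units with the waveform and residual firing putative, upgrading them if thalamic block silences them. Contradictory units stay unclassified, because partly inhibited local cells also fire. Clustering near layer 4 and a lower Fano factor across repeated clicks (count variance over mean) would add support.

All this rests on mouse visual cortex, and other groups' experience is mixed. Our trajectory may also catch fewer fibers. I'll measure retention in confirmed ferret axons before relying on the pilot labels.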